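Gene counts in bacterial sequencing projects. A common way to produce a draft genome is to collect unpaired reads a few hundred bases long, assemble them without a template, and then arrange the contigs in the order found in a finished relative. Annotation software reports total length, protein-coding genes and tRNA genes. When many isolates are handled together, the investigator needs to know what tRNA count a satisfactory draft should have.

The expected count is the number of genes the procedure can recover, which may be only half the number in the cell. Many tRNA genes lie in tandem arrays or rRNA operons. When a repeat is longer than a read, the assembler cannot resolve it and ends the contig. Such a locus is often absent altogether, and ordering can discard any small fragments that remain. This is why neither the reference total nor that total with duplicates removed makes a suitable target.

Begin by running your tRNA predictor on the finished relative, so that both counts use the same definition of a gene. Mark the tRNAs within rRNA operons and within repetitive tandem arrays about one read long or longer. Then calculate:

Expected draft count ≈ reference total − all tRNAs at the marked loci.

The word "all" matters most. Do not add back one copy of each gene. A few marked genes will survive, so the answer is only an estimate. For E. coli K-12 with unpaired 400-base reads, a useful starting value is 46 of its 86 genes, with a window of about 39–53.

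Next, compare the marked loci with the places where your contigs actually end, and revise the list. Put several trusted assemblies through the identical procedure and centre your window on their median. State whether you scan every contig or only the ordered sequence. This calibration matters because the K-12 figures have a narrow basis and are not validated limits. Other assemblers and paired reads need their own calibration, and reads that span the repeats should yield nearly the full count.

Finally, align drafts outside the window to the reference. Losses at repeat breaks shared with other drafts are ordinary, but missing solitary genes in unique sequence deserve attention.

Deeper sequencing of the same kind leaves the tRNA count essentially unchanged. Judge depth by contig number instead, and do not take a nearly complete length or coding gene count as evidence that all tRNAs were recovered.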